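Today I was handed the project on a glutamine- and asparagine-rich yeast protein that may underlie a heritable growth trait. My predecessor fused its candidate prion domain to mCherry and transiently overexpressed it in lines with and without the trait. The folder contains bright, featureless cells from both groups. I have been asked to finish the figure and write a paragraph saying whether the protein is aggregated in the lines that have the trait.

Before I write "soluble," I need evidence that this construct can reveal aggregates. Sup35NM-mCherry usually looks featureless in cells known to be [PSI+], probably because clipped fragments keep fluorescing and stay dispersed. That evidence concerns overexpressed Sup35NM with a C-terminal tag and a two-residue linker. My fusion may be fine, but it needs its own positive control.

I will make a GFP version and image both fusions, identically induced, in cells where this protein is independently known to aggregate. If I cannot obtain such cells, the diffuse images remain inconclusive. I will also look for SDS-resistant aggregates by semi-denaturing agarose electrophoresis.

To check for clipping, I will bead-lyse both groups in non-denaturing buffer, add SDS buffer at room temperature to preserve fluorescence, and scan an SDS-PAGE gel with its wells attached. Less signal in the wells and brighter fragments with mCherry than with GFP would suggest hidden aggregates. A western would not tell me whether the fragments glow.

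For now, my paragraph will say that aggregation is undetermined.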